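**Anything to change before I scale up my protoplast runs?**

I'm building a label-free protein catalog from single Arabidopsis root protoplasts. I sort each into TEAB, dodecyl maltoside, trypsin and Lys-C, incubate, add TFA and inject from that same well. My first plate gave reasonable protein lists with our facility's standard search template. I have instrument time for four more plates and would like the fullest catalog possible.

**Best answer:** Count your cysteine peptides. You probably have almost none, since nothing in that recipe opens disulfides. Try 1 mM fresh DTT in the master mix. You can leave out alkylation, as bringing the finished digest straight to pH 2 and keeping it cold preserves the thiols for injection. Then remove fixed carbamidomethylation from that template, or you'll still miss them.

Not every lab sees an improvement, so first split a plate of similarly sized protoplasts with and without DTT. Compare cysteine-containing and total precursors, without matching between runs.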